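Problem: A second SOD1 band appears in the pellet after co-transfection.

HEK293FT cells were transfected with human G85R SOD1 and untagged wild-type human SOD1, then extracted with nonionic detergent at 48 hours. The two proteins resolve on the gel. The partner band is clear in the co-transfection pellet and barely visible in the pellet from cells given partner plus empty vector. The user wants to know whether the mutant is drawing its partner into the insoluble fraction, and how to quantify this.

A pellet band misleads when the partner becomes insoluble without help. That happens with the engineered monomer F50E/G51E, which pellets about as heavily as A4V after 48 hours of overexpression in these cells, even though fluorescent fusions of the human version look soluble. Here the partner is untagged wild-type SOD1, which barely pellets alone, as the empty-vector lane reflects. The usual reading is appropriate, so quantify the band as follows.

1. Choose an exposure in which the bands are within the detector's linear range. The supernatant bands are the most likely to saturate.

2. Measure the wild-type band in each pellet and supernatant lane, subtracting local blot background. Keep the faster-migrating G85R band out of the measurement box.

3. Correct for the share of each fraction loaded. For example, if a lane holds one quarter of the pellet, multiply its signal by four.

4. Divide the corrected pellet signal by the corrected supernatant signal to obtain the partner's aggregation index. Do the same for G85R to document its aggregation.

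5. Add the corrected partner signals from both fractions and confirm that total expression is similar with mutant and with empty vector. As in any fractionation, check that the pellets were washed equally.

6. Compare the partner's index between the two conditions across independent transfections. Report the individual values and their spread. Give the indices themselves, since a fold change over a very faint band is unstable.

A reproducible increase supports the conclusion that G85R draws wild-type SOD1 into the insoluble fraction under these overexpression conditions. There is no need to change the partner or redesign the assay. Word the result in terms of insolubility, since fractionation does not resolve whether two proteins occupy the same individual aggregates.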